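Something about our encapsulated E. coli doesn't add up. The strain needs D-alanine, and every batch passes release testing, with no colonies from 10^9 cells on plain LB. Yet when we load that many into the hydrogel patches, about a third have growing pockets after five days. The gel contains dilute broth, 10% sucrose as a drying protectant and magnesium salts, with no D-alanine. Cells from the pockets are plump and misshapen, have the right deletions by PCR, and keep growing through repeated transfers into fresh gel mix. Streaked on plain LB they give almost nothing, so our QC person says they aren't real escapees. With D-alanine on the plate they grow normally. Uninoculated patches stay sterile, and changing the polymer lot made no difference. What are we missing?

Your gel is most likely supporting escapees with weak or missing walls. D-alanine is needed to build peptidoglycan, but sucrose and magnesium protect such cells from bursting. On plain LB they lyse, while with D-alanine they rebuild their walls. That fits the shapes, the intact deletions and the plating results. They are real escapees in your product, and neither the release test nor an LB restreak can reliably see them.

They may make a little wall, using trace D-alanine from the broth or weak racemase activity from another enzyme such as MetC. Or they may be wall-less L-forms, which a soft matrix helps to proliferate. Carryover from the inoculum would not last through repeated transfers.

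To tell these apart, put pocket cells into the following, with unmodified gel mix as the control:

- Omit the sucrose and, separately, the magnesium. Loss of growth shows which protection they need, and lysis on dilution into water under phase contrast gives a same-day indication.
- Add a beta-lactam to which the parent is sensitive, such as meropenem. True L-forms should keep growing, whereas cells relying on residual wall should stop.
- Replace the broth with defined nutrients. If growth stops and added D-alanine restores it, suspect the broth and change that ingredient. Try this with and without methionine, which represses metC.

Growth in only a third of patches suggests a rare event, roughly four per 10^10 cells loaded. Freeze several independent isolates and sequence them against the parent to look for enabling mutations.

For the fix, reduce sucrose and magnesium as far as drying survival allows. Swapping in trehalose at the same concentration will probably give the same osmotic protection. The more durable solution is a second requirement, such as thymidine, which is unrelated to the wall. Adding DAP auxotrophy can also keep escape very low under osmotic protection, though it may not stop true L-forms. Deleting metC alone may not be enough, so judge any new strain in the gel.

Meanwhile, hold the affected batches and tell your biosafety officer. Add a release test in the actual gel mix, covering at least 10^10 cells for seven to ten days, with a pocket isolate as the positive control. For colony counts, use protective agar: autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes. Confirm escapees on the medium that yielded them, and base containment claims on the highest frequency.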